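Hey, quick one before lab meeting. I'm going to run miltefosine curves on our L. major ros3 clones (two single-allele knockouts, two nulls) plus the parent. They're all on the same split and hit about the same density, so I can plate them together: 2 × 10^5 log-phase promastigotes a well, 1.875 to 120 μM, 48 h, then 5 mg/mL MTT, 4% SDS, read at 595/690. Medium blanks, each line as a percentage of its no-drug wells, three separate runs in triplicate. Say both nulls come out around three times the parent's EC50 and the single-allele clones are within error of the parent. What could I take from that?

Once a promastigote lands in the well, miltefosine partitions into its outer membrane leaflet and is flipped inward by the miltefosine transporter, which needs Ros3 as its partner. A null should take up much less drug and keep dividing at concentrations that stop the parent. A cell with one allele may still make enough Ros3 for near-normal uptake, so your pattern makes biological sense.

The main thing I'd weigh is whether the nulls simply grow differently over those 48 hours. Normalising to untreated wells corrects for differences in final signal, though a slower line can still look less sensitive because it has fewer divisions to lose. Producing a threefold shift that way would take a substantial growth defect. Your lines reach similar densities on the same split and all go in during log phase, so that is unlikely.

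The untreated cells may also be getting crowded by the end. Assuming 100 to 200 μL, they start at 1 to 2 million per mL and could approach late log or early stationary phase, with some change in MTT reduction per cell. That could nudge the absolute EC50s, but similarly growing lines will experience it together, so it is a poor explanation for a shift confined to both nulls.

You could conclude that losing ros3 makes L. major promastigotes about threefold less susceptible to miltefosine, while one allele is enough for roughly parental susceptibility within the assay's resolution. Agreement between two nulls argues against a clonal quirk, and an add-back would firm up the attribution. Reduced uptake is the likely mechanism, although you won't have measured it, and the result doesn't yet extend to amastigotes or exclude a small effect of losing one allele. I'd run it as planned.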